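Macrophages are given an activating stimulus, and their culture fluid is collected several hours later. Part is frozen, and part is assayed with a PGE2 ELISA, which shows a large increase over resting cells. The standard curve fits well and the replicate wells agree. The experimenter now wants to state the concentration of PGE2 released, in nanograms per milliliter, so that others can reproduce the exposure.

Quantify by isotope-dilution liquid chromatography with tandem mass spectrometry. Activation releases several related cyclooxygenase products, and any that bind the antibody add apparent PGE2. Thus ELISA can track changes while overstating concentration.

Add 3 ng of deuterated PGE2-d4 per mL before extraction, so losses cancel in the PGE2/PGE2-d4 area ratio. Separate PGD2 chromatographically, because it shares PGE2's mass transition. Convert the ratio to nanograms against standards and divide by sample volume.

The bias is not seen everywhere, so compare both methods on paired aliquots, treating ELISA as a relative readout meanwhile.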